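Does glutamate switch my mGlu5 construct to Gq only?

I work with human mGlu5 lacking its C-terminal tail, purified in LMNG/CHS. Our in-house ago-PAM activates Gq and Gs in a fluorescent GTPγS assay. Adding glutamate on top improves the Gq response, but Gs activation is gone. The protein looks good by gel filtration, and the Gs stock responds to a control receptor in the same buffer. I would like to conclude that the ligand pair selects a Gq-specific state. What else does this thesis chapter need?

Above all, it needs the same comparison in lipid. Detergent can abolish one G protein response under one ligand condition, even when CHS is present and the receptor is otherwise active. Micelles may shift the balance of active states or destabilize the protein, though the mechanism is unproven. Your control shows that the Gs stock works, but says nothing about how mGlu5 would behave in a bilayer.

1. Find a safe temperature. Hold aliquots at a range of temperatures for 30 minutes, find where half the radioligand binding survives, and assay well below that.

2. Complete the panel. Give each G protein no ligand, glutamate, ago-PAM and both. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C, provided step 1 allows it. Titrate the ligands to establish saturation.

3. Run that whole panel in lipid, preferably from the same purification. This step matters most. Try 12% bicelles made of DMPC:CHAPSO at 2.8:1. Apply Dunnett's test within each environment, using its own ligand-free baseline.

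4. Move to cells, measuring IP1 for Gq and cAMP for Gs, and be sure to include both ligands together. Coexpress a glutamate transporter to lower ambient glutamate. Include full-length mGlu5, since removing the tail can increase cAMP responses while leaving Gq signaling intact.

5. Match the claim to the outcome. If lipid restores Gs activation, write that the loss depends on the environment. If the loss holds in lipid and cells, you can argue for ligand-directed selectivity. With only your present data, describe the observation, specify LMNG/CHS, and say that it may reflect the missing bilayer and awaits a test in lipid.

The evidence behind this precaution covers very few conditions, so your own result could go either way. A rescue would not rule out distinct active conformations or prove Gs coupling in neurons.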